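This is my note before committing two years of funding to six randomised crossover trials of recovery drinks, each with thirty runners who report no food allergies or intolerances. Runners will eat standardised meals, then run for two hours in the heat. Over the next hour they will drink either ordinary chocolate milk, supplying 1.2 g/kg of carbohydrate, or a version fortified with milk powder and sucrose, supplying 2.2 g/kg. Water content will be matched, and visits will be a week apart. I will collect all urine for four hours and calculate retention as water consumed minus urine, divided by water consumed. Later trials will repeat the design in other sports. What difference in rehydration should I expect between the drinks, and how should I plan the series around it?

On the usual reasoning, your fortified drink should win. Extra carbohydrate and protein slow gastric emptying, and milk powder adds salts, so water enters the blood more gradually and less becomes urine. Matched water removes a volume effect, while randomisation and a week between visits make carryover unlikely.

Your formula, however, assumes that water missing from the urine has been absorbed. Consider a 70 kg runner, who receives 84 g of carbohydrate in roughly 800 mL of ordinary chocolate milk, or 154 g in the fortified version. From typical milk composition, the first contains about 40 g of lactose, and the second might contain 60 to 80 g, depending on your recipe. That arrives within an hour, after prolonged heat and reduced gut blood flow may have impaired digestion and absorption. Unabsorbed sugar holds water in the bowel and can draw more out of the circulation. Urine would then fall, and your calculation would score worse hydration, or even diarrhoea, as better retention.

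Does your screening exclude this? It removes people who react to everyday servings, but says little about several times that dose after a hot run. Simple delayed emptying worries me less, because much of it should resolve within four hours. Weighing would not settle the matter either, since water in the bowel still counts as body mass.

I therefore expect the fortified drink to show modestly higher calculated retention, perhaps by five to ten percentage points, although that size is a guess. I doubt that it will rehydrate better, and I see a substantial risk that gut upset makes it worse. Repeating the design in other sports would reproduce the same bias.

Fund only a pilot of about ten runners for now, using the full heat protocol and both drinks. Record gut symptoms and weigh stools, subtracting their water, and follow plasma volume to check that spared water reaches the circulation. Commit to the series if the advantage survives those measurements. If diarrhoea appears or plasma recovery lags, reduce the lactose and total sugar before running any full trial.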